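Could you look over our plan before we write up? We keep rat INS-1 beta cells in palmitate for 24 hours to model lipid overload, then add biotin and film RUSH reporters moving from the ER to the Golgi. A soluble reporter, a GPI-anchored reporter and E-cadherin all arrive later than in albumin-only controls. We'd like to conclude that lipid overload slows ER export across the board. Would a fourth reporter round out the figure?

Spend that effort on a different release mechanism. All three timings include biotin uptake and unhooking, so if palmitate slows either, every reporter will arrive late even with normal export.

Run control, 2-hour and 24-hour palmitate groups through RUSH and two further assays. The short exposure may reveal slowing that later resolves.

First, express a fluorescent secretory cargo fused to self-aggregating mutant FKBP, and release it with 50 µM synthetic FKBP ligand (SLF). Give both triggers in each group's own medium. Image every minute with a Golgi marker, scale Golgi intensity from baseline to peak, and fit 1 − exp(−kt). The half-time is ln(2)/k.

Second, knock a SNAP-tag into native ERGIC-53, which needs no trigger. Image every few seconds and compare the initial intensity slopes of new peripheral puncta. This is only a proxy for export, because the protein recycles.

Begin with about 20 cells per group and three independent experiments, reporting each assay's palmitate-to-control ratio with a confidence interval. Conclude general slowing only if all three assays show it. If RUSH alone lags, describe the effect as specific to those cargoes or that assay.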